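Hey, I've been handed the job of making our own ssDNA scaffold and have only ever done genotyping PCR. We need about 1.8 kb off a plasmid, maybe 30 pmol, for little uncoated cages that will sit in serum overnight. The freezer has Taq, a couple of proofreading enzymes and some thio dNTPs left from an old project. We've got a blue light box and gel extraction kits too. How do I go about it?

I'd use asymmetric PCR with Taq, then gel purify. It's ordinary PCR with one primer scarce, so later cycles make just one strand. Skip the proofreading enzymes, which often give poor ssDNA yields and can degrade the primers.

1. Design primers with melting temperatures around 60 degrees. The excess primer becomes the 5' end of your scaffold, so check that this strand is complementary to your staples.

2. Set up 50 µL reactions with 1 µM excess primer, 20 nM limiting primer, 10 ng plasmid, 200 µM each dNTP, 2 mM magnesium and 1.25 units of Taq in its buffer.

3. Run 94 degrees for two minutes, then 35 cycles of 94 for 20 seconds, about 55 for 30 seconds and 68 for two and a half minutes. Pilot 10, 20 and 50 nM limiting primer first.

4. Run a 1% agarose gel with SYBR Safe or Gold beside an ordinary PCR product. The extra band, usually below the duplex, is your ssDNA.

5. Cut it out under blue light and extract it, checking that your kit recovers ssDNA. Warm elution buffer helps.

6. Quantify using the ssDNA setting. Your 30 pmol is about 18 µg. Budget on 0.3 to 0.8 pmol per tube, so 40 to 100 tubes, but scale from your pilot's recovery.

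Plain uncoated cages may not last overnight in serum, so the thio dNTPs are worth trying once the standard reaction works, provided they are alpha-thio. Old stocks may have degraded. Start at 20%, which is 160 µM normal plus 40 µM thio for each of the four nucleotides. Resist adding more just because the PCR still works: by about a third, cages can misfold and survive less well.

The best level may vary with the design, so fold a little at 0, 15 and 20%, check by gel and ideally AFM, and test overnight in your actual serum before scaling up. Even with protection, you may lose half the cages or more. The staples remain vulnerable, so you may also need heat-inactivated serum, if the experiment allows.

If yields stay poor, run ordinary PCR with the unwanted strand's primer 5' phosphorylated and remove that strand with lambda exonuclease, using unmodified dNTPs.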